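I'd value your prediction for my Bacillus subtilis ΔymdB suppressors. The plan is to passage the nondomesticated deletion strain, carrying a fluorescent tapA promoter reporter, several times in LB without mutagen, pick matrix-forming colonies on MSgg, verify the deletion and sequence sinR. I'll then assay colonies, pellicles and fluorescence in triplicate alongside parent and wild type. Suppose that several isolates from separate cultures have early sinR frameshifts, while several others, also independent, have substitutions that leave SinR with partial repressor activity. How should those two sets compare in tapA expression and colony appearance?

The reporter responds to transcription from the tapA promoter, which SinR directly represses. Without YmdB, SinR repression dominates, giving dim cells and smooth colonies. An isolate with no relief of repression would remain near the parent's fluorescence. Early frameshifts should abolish repression of both tapA and the eps operon, whereas partially active SinR should retain some.

Unsequenced mutations could also alter matrix production. To create a consistent difference between the sets, however, they would have to accompany one class of sinR allele repeatedly across independent cultures. That is unlikely after a few passages without mutagen, although it could explain an odd isolate.

Thicker colonies can look brighter simply because they contain more cells, and wrinkling can plateau before expression does. Fluorescence per cell or per unit biomass is therefore the better discriminator, but neither effect should reverse the order.

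The frameshift isolates should show the highest, most uniform tapA expression, with compact, rough, hyperwrinkled colonies and robust pellicles. The substitution isolates should show lower, allele-dependent expression, still well above the parent and possibly with both bright and dim cells. Their colonies should range from roughly wild-type to strongly wrinkled, with the weakest repressors resembling the frameshifts.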